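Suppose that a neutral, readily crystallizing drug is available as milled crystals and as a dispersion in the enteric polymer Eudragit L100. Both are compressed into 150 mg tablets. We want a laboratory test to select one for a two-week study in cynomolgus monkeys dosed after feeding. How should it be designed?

Choosing a common test for dissimilar materials can choose the winner too, because each has its own working range. Thus stem-cell-derived lung cells compare poorly with donor cells when grown with the support cells that only the latter need.

Here the customary choice is FeSSIF-V2 at pH 5.8, whereas these animals reportedly span 5–6. HPMCAS-HF dispersions can pass at 5.8 and fail at 5.0–5.5, probably crystallizing before they dissolve. L100 also needs ionization to dissolve, so suspect similar overprediction.

Check by running both tablets at pH 5.0, 5.5, 5.8 and 6.0 for five hours, loaded to at least twice crystalline solubility. Examine undissolved material by diffraction. Treat absent supersaturation with crystal growth in the acidic media as a warning of diminished, much delayed exposure.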